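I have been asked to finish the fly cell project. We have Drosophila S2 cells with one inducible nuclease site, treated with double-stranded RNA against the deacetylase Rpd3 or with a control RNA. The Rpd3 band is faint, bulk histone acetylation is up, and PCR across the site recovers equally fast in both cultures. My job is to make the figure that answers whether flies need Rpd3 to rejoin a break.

What would that figure have to show? Both of my validations average over the whole cell. One break may need so little Rpd3 that the faint band could supply it, perhaps late. I need to look at the site for as long as repair lasts.

I'll collect chromatin before induction, at its end, and across repair, timed from the control RNA cultures. The same harvests will supply westerns and PCR for cutting and repair. I'll run ChIP for Rpd3, its substrate H3K27ac, total H3 and IgG, amplifying beside the cut and at a distant locus.

After converting to percent input and subtracting IgG, I'll divide knockdown by control wherever the control clearly exceeds background. That gives residual occupancy. Acetylation gets normalized to H3.

If Rpd3 stays near background and acetylation stays high throughout, normal rejoining supports dispensability at this site. If Rpd3 turns up and acetylation drops, I'll need a degron or inhibitor and the same checks. For now, my legend will read, "Rejoining was unchanged at the depletion achieved, and the requirement remains unresolved."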